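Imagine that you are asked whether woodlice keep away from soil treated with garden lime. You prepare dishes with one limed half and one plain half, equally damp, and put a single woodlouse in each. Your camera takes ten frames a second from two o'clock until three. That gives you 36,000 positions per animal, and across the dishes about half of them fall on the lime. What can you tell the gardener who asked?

You can say very little so far. Think about a woodlouse that sits still throughout. You have photographed one stopping place 36,000 times. Now think about one that circles the dish all hour, then settles on plain soil until morning. You scored it as indifferent, although it spent nearly its whole day off the lime.

Adding animals would shrink your error bars, but those bars describe two o'clock to three o'clock. They cannot tell you how strong avoidance is at midnight.

So spread your effort out. Leave the camera running for about 24 hours, with infrared for the night, and take four positions an hour. Those 96 positions answer the question better than your 36,000 did. Drop any near the dividing line, work out the percentage of the remainder on lime for each animal, and run a signed-rank test against 50%.

Is a day enough? That guideline rests on one toad species, so check it. See whether your animals tried both halves and whether the running percentage has flattened. If it is still sliding, keep recording.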